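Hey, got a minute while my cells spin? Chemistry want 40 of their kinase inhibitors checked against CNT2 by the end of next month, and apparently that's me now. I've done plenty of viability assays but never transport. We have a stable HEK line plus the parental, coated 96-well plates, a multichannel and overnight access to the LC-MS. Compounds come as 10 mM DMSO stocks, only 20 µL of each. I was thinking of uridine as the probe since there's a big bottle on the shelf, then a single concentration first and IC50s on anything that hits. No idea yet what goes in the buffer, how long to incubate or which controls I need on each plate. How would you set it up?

Uridine is a good CNT2 probe, but buy some stable-isotope-labelled uridine, since cells contain their own. Use a differently labelled version as internal standard, and keep the big bottle for competition controls.

1. Seed about 40,000 cells per well and assay near confluence two days later.
2. Make buffer with 140 mM NaCl, 5 mM KCl, 1 mM each of CaCl2 and MgCl2, 5 mM glucose and 10 mM HEPES, pH 7.4. For a sodium-free version, substitute NMDG chloride. Plan on 10 µM dipyridamole throughout to block the endogenous equilibrative transporters, which many kinase inhibitors also hit.
3. Run a pilot on both lines with 5 µM probe for 1, 2, 5 and 10 minutes. Pick a time in the linear range, probably about 2 minutes, aiming for at least fivefold over parental. If you use unlabelled uridine, dipyridamole can raise the control signal, possibly by trapping the cells' own uridine. In that case, compare it with 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1) and no blocker, each with probe-free wells, and choose by fold over parental.
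4. For the screen, wash twice with warm buffer, preincubate with 10 µM compound for 15 minutes at 37°C, then replace with compound plus probe. Use triplicates and matched 0.1% DMSO.
5. Stop with three quick, gentle washes in ice-cold sodium-free buffer. Extract in 100 µL of cold 80% methanol containing internal standard, spin, then dry and reconstitute to suit your column.
6. On every plate, include vehicle, parental cells, sodium-free buffer, 1 mM inosine as a positive inhibitor and cell-free blanks. Subtract parental uptake and express results relative to vehicle.
7. Repeat on another day, then run eight-point, threefold dilutions from 30 µM on anything giving over 50% inhibition, keeping DMSO at 0.3% throughout. Check hits for precipitation and cell loss, since both can distort curves.

Your stocks are ample, as 2 µL makes 2 mL at 10 µM. Stagger columns so each gets the same incubation, and practise on a spare plate because HEK cells lift easily.

If the signal is weak, phosphorylation is probably consuming the uridine. Shorten the incubation or try ribavirin, which has no endogenous background.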